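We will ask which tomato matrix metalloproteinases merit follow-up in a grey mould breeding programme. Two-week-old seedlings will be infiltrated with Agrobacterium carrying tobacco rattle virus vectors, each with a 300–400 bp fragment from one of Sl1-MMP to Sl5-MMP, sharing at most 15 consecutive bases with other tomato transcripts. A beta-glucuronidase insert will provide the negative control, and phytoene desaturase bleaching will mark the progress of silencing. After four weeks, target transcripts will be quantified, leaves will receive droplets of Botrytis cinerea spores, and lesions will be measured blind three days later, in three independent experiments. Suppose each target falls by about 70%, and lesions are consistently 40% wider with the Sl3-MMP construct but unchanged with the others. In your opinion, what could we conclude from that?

I start with the fragment, which is diced into small RNAs that could reach other transcripts. With at most 15 consecutive shared bases, none has a full 21-base match elsewhere. Imperfect pairing remains possible, but substantial off-target silencing seems unlikely, and I can check the closest relatives using the transcript assays already planned.

Next I follow the virus into the leaf, where infection itself could alter defence. The beta-glucuronidase control carries the same burden, and four other constructs leave lesions unchanged, so a general vector effect does not explain a consistent 40% increase.

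Then I consider what silencing leaves behind. About 30% of each transcript remains, and patchy silencing lets some droplets land on nearly normal tissue. That would tend to shrink the Sl3-MMP effect, but it could hide a role for the others, particularly if they overlap in function.

I would conclude that Sl3-MMP very likely helps restrict Botrytis lesion expansion in tomato leaves and is the one to follow up first. The other four show no effect at this level of knockdown, which does not exclude them. I would next confirm with a stable mutant or non-overlapping fragment, then test whether higher-expressing alleles improve resistance, including in stems and fruit.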